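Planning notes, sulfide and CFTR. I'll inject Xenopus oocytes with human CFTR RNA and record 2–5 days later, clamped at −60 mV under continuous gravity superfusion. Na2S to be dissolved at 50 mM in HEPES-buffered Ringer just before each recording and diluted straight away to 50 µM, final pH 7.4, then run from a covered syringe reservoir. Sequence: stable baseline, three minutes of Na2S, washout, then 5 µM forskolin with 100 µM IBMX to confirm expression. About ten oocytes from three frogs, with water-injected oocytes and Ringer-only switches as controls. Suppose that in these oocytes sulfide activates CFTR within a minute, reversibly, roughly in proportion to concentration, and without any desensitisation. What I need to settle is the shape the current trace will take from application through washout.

If I imagine getting the wrong shape despite clean controls, the step I would suspect is sulfide delivery. Water-injected oocytes, Ringer switches and forskolin would all look fine if the dose faded during application, and a sustained response could then appear transient.

There is a route for that. With a pKa near 7, roughly a quarter of the sulfide at pH 7.4 is volatile H2S. But to turn a proportional response into a convincing transient, I would need to lose something like half the dose within three minutes. That can happen in shallow open wells or bubbled solutions. Here I have a fresh solution in a covered, unstirred syringe with little surface for its volume, so I would roughly expect a loss of a few percent over that time. The chamber is continually replenished, so escape from the bath or tubing mainly lowers the steady concentration without making it decline progressively. Oxidation should also be modest over a few minutes.

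I also wonder about the stock, since 50 mM Na2S will overwhelm the HEPES and be strongly alkaline. However, I dilute it a thousandfold immediately and the final pH is 7.4, so the oocyte sees no meaningful pH step. The extra 0.1 mM sodium is negligible too.

That leaves the direction. The oocyte chloride reversal potential in Ringer is roughly −20 to −30 mV, so at −60 mV opening CFTR lets chloride leave, which registers as inward current.

I therefore expect a short perfusion delay, then a downward deflection developing over about a minute to a plateau that holds for the rest of the three minutes, with at most a slight sag. On washout it should return smoothly to baseline as the bath exchanges and CFTR deactivates. Forskolin with IBMX should then give a second, probably larger, inward current, while both controls stay essentially flat during the test switch.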